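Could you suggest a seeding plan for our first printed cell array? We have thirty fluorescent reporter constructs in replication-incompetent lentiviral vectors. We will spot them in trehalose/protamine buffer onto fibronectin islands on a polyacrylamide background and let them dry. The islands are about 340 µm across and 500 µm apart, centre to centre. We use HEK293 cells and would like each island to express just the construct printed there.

The most useful thing you can do is leave out two customary washes, the one before seeding and the one after attachment. Both can put constructs on the wrong islands. Dried vector appears to remain mostly on the surface and transduce cells that land there, whereas a rinse may push vector or weakly attached cells across your 160 µm gaps.

1. Print duplicates and some vector-free islands. Hold the dishes on ice and use them that day, because freezing reduces transduction.
2. Gently add cells in complete medium to the unrinsed array, aiming for about 40% confluence.
3. Let the dish stand for 30 minutes at room temperature.
4. Carry it smoothly to 37 °C and 5% CO₂ without changing the medium. The polyacrylamide keeps leftover cells from growing between islands.
5. Image two to three days later, and score contamination as fluorescent cells over total cells on the vector-free islands.

This advice rests on limited observation, and the mechanism is untested. You can check it against a rinsed dish from the same print run.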